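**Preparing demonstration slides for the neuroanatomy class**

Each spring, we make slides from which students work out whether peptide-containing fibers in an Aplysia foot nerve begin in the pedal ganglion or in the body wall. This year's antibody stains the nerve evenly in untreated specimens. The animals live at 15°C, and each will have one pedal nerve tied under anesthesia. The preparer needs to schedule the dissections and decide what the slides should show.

1. **Leave 72 hours between tying and fixing.** Disconnected axons can stain normally at one day and unpredictably at two.
2. Include the opposite, untied nerve, because students need a baseline to distinguish dimming from brightening.
3. Have students find the dimmed segment. Most cell bodies lie on the other side of the knot. The pileup predicted by rapid transport may be absent.
4. Try this before term, adding a later interval if animals allow. The timing is borrowed from sparse esophageal nerve evidence and may differ here.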